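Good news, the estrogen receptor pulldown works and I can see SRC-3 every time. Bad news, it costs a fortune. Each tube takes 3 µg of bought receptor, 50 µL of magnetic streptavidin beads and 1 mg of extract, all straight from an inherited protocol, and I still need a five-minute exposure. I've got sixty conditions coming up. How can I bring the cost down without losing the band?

I'd cut the receptor and beads first, and make up the signal at the blot. Three micrograms is about 45 pmol of receptor, probably far more than the SRC-3 in 1 mg of extract. Any excess in solution competes for SRC-3, so less may even give you a better band. That can hold even if you already wash away unbound receptor, since some can come off the beads in extract.

1. Improve detection using leftover sample. Try a high-sensitivity ECL substrate and primary antibody overnight at 4 °C. SRC-3 is about 160 kDa, so use a low-percentage gel and wet transfer with no more than 10% methanol. If 10 to 20 µg of input is also faint, suspect the antibody, transfer or extract.
2. Titrate receptor at 0.15, 0.3, 0.6 and 1 µg on 15 µL of beads, alongside your current recipe and a no-receptor control. Hold extract at 1 mg. Assuming you capture on biotinylated response element DNA, scale that with the beads. Judge by SRC-3 recovery, which may peak before receptor binding does, and extend the series if either end is best.
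3. Load the receptor first and wash away the excess before adding extract. Keep estradiol at 100 nM to 1 µM throughout, washes included, except where ligand is your variable.
4. Elute in 15 to 20 µL and load it all. If you currently load only part, this is free signal.
5. Try the best condition with 0.5 and 0.25 mg of extract, shrinking the volume to keep its concentration up. I'd cut this last because it probably limits the band.

If 0.6 µg and 15 µL hold up, sixty tubes need 36 µg of receptor and 0.9 mL of beads, down from 180 µg and 3 mL. Choose the lowest dose with near-maximal signal, strong enough to show a decrease, then get a bulk quote on one lot and freeze single-use aliquots. Use low-binding tubes and put a common reference sample on each blot.

If the band won't survive scaling down and your conditions are mostly ligands, screen with a TR-FRET coactivator peptide assay and save pulldowns for the hits.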